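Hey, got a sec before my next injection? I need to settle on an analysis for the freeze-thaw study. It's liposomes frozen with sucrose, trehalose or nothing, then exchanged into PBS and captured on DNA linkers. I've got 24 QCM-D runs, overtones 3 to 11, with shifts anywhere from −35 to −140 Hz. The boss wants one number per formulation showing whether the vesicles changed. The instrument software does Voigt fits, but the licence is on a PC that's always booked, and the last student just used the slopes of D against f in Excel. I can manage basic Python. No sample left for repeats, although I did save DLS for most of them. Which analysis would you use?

I'd fit ΔD = a|Δf|^0.85 and report a, which reflects vesicle size, shape and softness, largely independently of how many you captured. For tethered vesicles, |Δf| is proportional to coverage, but hydrodynamic interactions make ΔD grow more slowly. Excel slopes could therefore differ by about 20% across your fourfold range of shifts, and extrapolating ΔD/|Δf| to zero gives no stable intercept. Skip Voigt, which assumes a uniform film.

In Python, zero each run just before liposome injection and plot ln ΔD against ln |Δf| during binding, with frequency divided by overtone number. Discard the noisy first 3 Hz or so and bin the points so the plateau doesn't dominate. The exponent is approximate, so check with numpy.polyfit that the slopes are near 0.85, or use your own shared value. Then ln a is the mean of ln ΔD − 0.85 ln |Δf|. Use overtone 7, and check that 5 and 9 give the same ranking. If the exponents differ between samples, use the ratio at −25 Hz, which every run reaches.

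Give your boss the mean percentage change in a from unfrozen material, with a 95% confidence interval, counting separately frozen samples as replicates. Without an unfrozen control, report a itself (with exponent, units and range), which only shows whether the formulations differ.

Then plot a against DLS diameter. If both rose, suspect fusion or aggregation, while a change in a at constant size suggests altered shape or stiffness. Neither measurement rules out leakage.

For this injection, keep the same linker and record five minutes of flat PBS baseline first, since the fit depends on a good zero.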